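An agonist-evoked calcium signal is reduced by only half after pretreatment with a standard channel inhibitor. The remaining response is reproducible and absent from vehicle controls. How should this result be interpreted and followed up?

The likeliest explanation is that the inhibited channel supplies part of the signal and a second source supplies the rest, usually release from intracellular stores or another entry pathway. Incomplete block is the main alternative. Half the signal does not necessarily mean half the calcium flux, because indicators saturate and pathways amplify each other.

First, run an inhibitor concentration series, up to about 30 to 100 times its IC50 if selectivity allows, with 15 to 30 minutes of pretreatment and an EC80 agonist dose. Include inhibitor in the agonist solution so the addition doesn't dilute it. If inhibition approaches completion, the original block was insufficient. A plateau near 50% supports a second source.

In the same session, apply agonist in calcium-free buffer with 0.5 mM EGTA, switching only a minute beforehand to preserve stores. A surviving residual indicates store release, which you can confirm by depleting stores with 1 µM thapsigargin. If it disappears, test other entry channels that your cells express.

Check single-cell traces too, since full block in half the cells gives the same average as half block in all of them. If the result remains ambiguous, use an unrelated inhibitor or knock out the channel. Until then, describe the response as partially inhibitor-sensitive.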